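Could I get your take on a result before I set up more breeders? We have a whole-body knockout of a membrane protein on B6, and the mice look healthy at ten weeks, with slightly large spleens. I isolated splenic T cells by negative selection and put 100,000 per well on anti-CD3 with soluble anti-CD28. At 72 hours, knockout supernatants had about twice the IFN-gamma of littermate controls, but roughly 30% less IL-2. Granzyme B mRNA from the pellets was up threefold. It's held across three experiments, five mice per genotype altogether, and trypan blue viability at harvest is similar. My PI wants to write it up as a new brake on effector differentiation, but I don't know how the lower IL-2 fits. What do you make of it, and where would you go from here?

My best bet is that your knockout wells start with a different mix: more memory-like or effector T cells, especially CD8 cells, or more NK cells left after isolation. Either could give more IFN-gamma and granzyme B with less IL-2, and fits the larger spleens. The result sounds reproducible, but doesn't yet show a brake on differentiation.

I'd work through three explanations, in this order:

- The starting populations differ. Stain fresh spleen and your isolated cells from both genotypes for CD3, CD4, CD8, NK1.1, CD44, CD62L and Foxp3, with absolute counts. Kits that remove NK cells through CD49b, CD11b and B220 miss immature ones lacking those markers, so count CD3-negative, NK1.1-positive cells rather than relying on DX5. Some knockouts, such as CD47, have more of them. They displace T cells at plating and can divide in these cultures, probably using T-cell IL-2, so restain at harvest. Then sort naive CD4 and CD8 cells (CD44 low, CD62L high, CD25 and NK1.1 negative) and stimulate them separately. If the difference disappears, composition is the likely answer.
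- The knockout cultures consume more IL-2. A 72-hour supernatant reflects production minus uptake, and similar viability doesn't mean similar cell numbers. Measure IL-2 at 6 and 24 hours, then CD25, CellTrace dilution and live counts at 72, gating T and NK cells separately. Normal early IL-2 followed by a deficit favors consumption.
- The cells really do differentiate faster. Lower IL-2 fits this too, since T-bet and Blimp-1 repress it as cells become effectors. Sorted naive cells should then show more IFN-gamma and granzyme B per cell at matched division numbers. Restimulate for four hours with PMA, ionomycin and brefeldin A, and include cultures with added IL-2 to even out its availability.

Three or four sex-matched littermate pairs should give you a first answer. Titrate anti-CD3 at about 0.3, 1 and 3 µg/mL as well, since a lower activation threshold could look like enhanced differentiation. If you have cDNA left, Cd8b1, Cd4 and Ncr1 (NKp46) qPCR offers a rough check for skewing or NK carryover today.

Keep enough breeders to supply this, but hold off expanding. Even a naive-cell phenotype could be imprinted by development in a whole-body knockout, so follow it with CRISPR deletion in wild-type T cells or mixed bone marrow chimeras. If it vanishes after sorting, those chimeras will also tell you whether the skewed population arises from the cells themselves or their environment.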